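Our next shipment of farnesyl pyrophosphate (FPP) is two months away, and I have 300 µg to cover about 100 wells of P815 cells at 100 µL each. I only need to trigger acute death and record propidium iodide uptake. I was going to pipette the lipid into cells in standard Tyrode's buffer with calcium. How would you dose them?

Try plain saline with calcium added last. These cells need calcium for FPP killing, but Tyrode's can demand several times more lipid, and 60 µg/mL would exhaust your stock halfway through.

Wash the cells into calcium-free saline containing dye and no more than 5 mM KCl. Give FPP for ten minutes, add CaCl₂ to 2 mM, and read for an hour. Any saving may come from the saline itself rather than the order. Expect responses from about 10 µg/mL, so run one 0–60 µg/mL series and adopt the lowest dose that kills clearly.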